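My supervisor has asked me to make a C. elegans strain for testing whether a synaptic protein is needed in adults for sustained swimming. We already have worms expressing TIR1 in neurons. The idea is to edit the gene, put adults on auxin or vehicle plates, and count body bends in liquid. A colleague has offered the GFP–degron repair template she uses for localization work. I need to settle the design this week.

The result I owe is a difference in swimming between auxin and vehicle, so I need the vehicle worms to be as close to normal as I can make them. They will carry whatever I attach to this protein for their whole lives.

That makes me wary of the borrowed template. GFP might leave enough function for crawling but too little for sustained swimming. The controls would then swim badly already. I could watch the green signal vanish, even see crawling worsen on auxin, and still find no change in my main assay. Since I do not need live images of the protein, I have little reason to take that risk.

I will design a template with just a linker, a minimal degron and HA. The remaining choices follow from that.

I cannot pick edited worms by the target's glow, so I will enrich with a separate selection marker, single out candidates, genotype their progeny and establish homozygous lines.

I also cannot follow depletion by fading fluorescence. I will immunoblot for HA over an auxin time course, remembering that any protein outside neurons will remain in a whole-worm lysate.

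Next I will test the untagged TIR1 parent and the edited strain together, each with and without auxin, using the exact swimming protocol on at least three independent populations. I will include worms that stop, because bend rate among active swimmers could look normal.

Taking P as the untreated parent's score, V as the edited strain's on vehicle and I as its score on auxin, I will calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. The cost should be near zero, and auxin should leave the parent unchanged.

The evidence favoring small tags is limited, and HA plus a degron could still hurt. If V is low and I is no lower, I will move the tag or perturb the gene another way before saying that swimming does not need it.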